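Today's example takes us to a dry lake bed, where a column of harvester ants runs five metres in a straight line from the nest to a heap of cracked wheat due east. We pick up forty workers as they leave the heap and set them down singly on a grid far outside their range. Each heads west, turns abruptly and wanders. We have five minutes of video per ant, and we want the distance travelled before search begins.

Before we give that turn a name, ask what else it could be. When ants have walked out along a bent route, their first sharp turn after release can be a change to the next leg's bearing. It can happen with no pheromone and no familiar view, and well short of where the bend would lie. Calling it search would then put the onset a whole segment too early, so you would have to test the headings that follow it.

Now look at our column. It runs straight from nest to wheat. The journey home has one bearing, west, and there is no second leg to switch to. The conventional criterion is reasonable here, and we will use it.

First, lay the route over the grid, with the capture point on the release point. That puts the fictive nest, the place where home ought to be, five metres to the west.

Second, fix a definition of a turn before scoring anything. We will take a change of direction greater than sixty degrees, maintained for at least twenty centimetres, so that a wobble around a pebble doesn't count.

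Third, find the first such turn on each track and record it as the start of search. Everything before it is the homeward run.

Fourth, measure the distance and bearing from release to that point. To confirm that the runs are oriented, calculate the Rayleigh statistic, Z = nr², with n the number of ants and r the mean resultant length. Then check that west falls within the 95% confidence interval of the mean heading.

Finally, report the average run length and its spread, both in metres and as a fraction of the five-metre route. Trail followers taken off their trail may stop short, and that alone gives you no reason to change the criterion. For this question, the later wandering needs no further analysis.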